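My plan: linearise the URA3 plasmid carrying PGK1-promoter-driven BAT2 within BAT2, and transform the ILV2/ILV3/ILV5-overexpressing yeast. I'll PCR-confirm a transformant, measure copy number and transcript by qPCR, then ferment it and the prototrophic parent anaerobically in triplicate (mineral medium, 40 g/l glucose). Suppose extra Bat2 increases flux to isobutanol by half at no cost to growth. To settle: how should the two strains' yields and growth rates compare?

Cutting within BAT2 directs the plasmid to the chromosomal BAT2 locus. Could that disrupt the gene? A single crossover duplicates the shared sequence, and since the plasmid carries the whole coding region, both resulting copies are complete, one behind the native promoter and one behind PGK1. Tandem integration may add more copies, which qPCR will reveal. The PGK1 promoter is strongly active during anaerobic growth on glucose.

The transformant becomes Ura+, and the comparison is with the prototrophic form of the ILV-overexpressing parent, so neither needs uracil and the marker should not bias growth.

Yield is product flux divided by glucose uptake. Isobutanol in such strains takes around 1% of the glucose carbon or less, so raising its flux by half barely changes glucose uptake, ATP supply or redox balance. The flux increase should therefore carry straight through to yield.

The BAT2 strain should give about 1.5 times the parent's isobutanol per gram of glucose, with the same specific growth rate, and with biomass, ethanol and glycerol yields indistinguishable within replicate error.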